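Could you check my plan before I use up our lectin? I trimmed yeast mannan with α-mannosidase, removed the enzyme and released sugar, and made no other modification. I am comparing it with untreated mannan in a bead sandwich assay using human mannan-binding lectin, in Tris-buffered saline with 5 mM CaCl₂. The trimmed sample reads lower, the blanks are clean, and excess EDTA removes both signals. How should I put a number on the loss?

Keep your buffer. Standard 5 mM calcium can understate this lectin's binding when a mannan has been carboxylated, as in TEMPO oxidation. That comparison needs a calcium series, because 30 mM and above can recover part of the signal. Mannosidase only removes mannose and creates no carboxylates, so that concern does not apply here.

Run twofold dilutions of both samples until they are well below saturation, and subtract the blanks. Divide the trimmed concentration by the untreated concentration that gives the same signal, and report this as the fold loss in assay potency.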